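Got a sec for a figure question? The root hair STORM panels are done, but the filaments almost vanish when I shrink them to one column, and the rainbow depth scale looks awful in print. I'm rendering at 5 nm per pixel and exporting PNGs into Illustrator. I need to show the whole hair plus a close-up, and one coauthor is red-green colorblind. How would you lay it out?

I'd put the whole hair across the top of the column in grayscale, with a box marking the close-up, and place that close-up below it with depth color.

The filaments vanish because 5 nm pixels are far smaller than anything print can show, so re-render each panel for its final size. An 85 mm column at 300 dpi is about 1,000 pixels, so a 50 µm hair needs 50 nm pixels, with a Gaussian blur of about one pixel. For a close-up 5 to 10 µm wide, use 5 to 10 nm pixels and blur to roughly your localization precision. Saturate the brightest 0.5% or so, and if necessary apply a gamma near 0.7 and state it in the legend. Black filaments on white usually print best for the overview.

Replace the rainbow with viridis or cividis, both of which suit red-green colorblind readers. Trim the darkest end so those filaments don't disappear against black, and limit the range to the depths actually present. If depth isn't part of the point, use grayscale throughout.

PNG is fine, but add scale bars and labels as vectors in Illustrator, and turn off downsampling when saving the PDF. Then print it at actual size and show your coauthor.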